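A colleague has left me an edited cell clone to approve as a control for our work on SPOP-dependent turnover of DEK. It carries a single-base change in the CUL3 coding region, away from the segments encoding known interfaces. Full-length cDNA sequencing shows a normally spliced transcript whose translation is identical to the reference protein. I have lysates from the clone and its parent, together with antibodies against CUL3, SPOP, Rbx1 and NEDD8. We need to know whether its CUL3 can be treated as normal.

The routine is to check adaptor binding, Rbx1 binding and neddylation, and its weakness is that none of these shows substrate being recruited. That matters for missense alleles, where there is some limited evidence that a gentle amino acid replacement can leave the complex intact while weakening the adaptor's hold on its target. For such an allele, I would want a SPOP–DEK pulldown and a depletion experiment before signing anything.

This clone, though, makes the reference protein. With no residue replaced, there is no altered scaffold to disturb SPOP. The main remaining ways for a synonymous change to matter are splicing and expression, and the cDNA already addresses splicing. Routine validation will do, so this is my plan.

1. I will load equal amounts of parental and clone lysate, confirm that the signals fall within the linear range, and normalize CUL3 to total protein. This deserves the most care, because the amount of protein is what a silent change could still plausibly affect.

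2. I will resolve the two CUL3 bands and calculate the modified fraction as the upper band divided by the sum of both. The NEDD8 antibody can confirm the identity of the upper band in immunoprecipitated material.

3. I will immunoprecipitate CUL3 from each lysate, alongside a control antibody, and blot for SPOP and Rbx1. Dividing each partner's signal by recovered CUL3 will correct for uneven pulldown.

4. I will repeat the measurements on independently grown cultures and judge any difference against the ordinary variation among parental samples. If a difference persists, I will examine a second clone before blaming the base change.

If abundance, modification and partner binding match the parent, I will record the allele as synonymous with normal CUL3 expression and release the clone. Nothing about this edit calls for additional recruitment or knockdown experiments.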